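Someone mapping ribosome stalls would naturally assume that no band means no obstacle. But I've been reading that the method, toeprinting, sees only ribosomes that remain on the RNA. At some troublesome sites they probably drop off, and the lane stays blank unless a trapping protein holds them there.

Phage host testing has a similar gap. A bacterium gets listed as a non-host when no plaques, or cleared spots, form on its lawn. Yet the phage may reproduce in it and merely fail to spread through agar. The mechanisms are unrelated, but each assay sets a second hurdle that true positives can fail.

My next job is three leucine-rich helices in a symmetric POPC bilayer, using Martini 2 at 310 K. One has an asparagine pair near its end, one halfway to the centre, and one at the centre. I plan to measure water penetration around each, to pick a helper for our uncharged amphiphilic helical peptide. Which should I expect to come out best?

I've set a second hurdle too. I want a core that is easier to cross, and I only score it if it also gets wet. Water is my band or plaque, so a dry helper would be written off like the missed host.

The order has to come from what is known about these membranes. The halfway pair should be wettest. The central pair may look no better than the terminal one, yet give the lowest barrier, because polar residues at the midplane deplete lipid tails without pulling water in. Measuring thinning wouldn't rescue the ranking.

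So I'll add polyleucine and run replicas of at least 1 µs. I'll count tail beads within 2.0 nm laterally and 0.5 nm of the midplane, and water within 2.5 and 2.0 nm, giving tail loss priority. Since other groups get mixed results, I'll check by calculating barriers for the central and wettest designs.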